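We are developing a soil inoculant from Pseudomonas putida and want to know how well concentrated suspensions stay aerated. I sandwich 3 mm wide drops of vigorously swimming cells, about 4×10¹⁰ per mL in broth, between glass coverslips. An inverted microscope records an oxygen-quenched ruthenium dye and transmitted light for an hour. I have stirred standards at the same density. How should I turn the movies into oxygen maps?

Start by finding out where the cells remain suspended. Such dense drops will probably run out of oxygen centrally. If the bacteria then sink, they will screen the dye from your objective and make the most starved area look aerated. Stirred standards do not recreate that layer.

This behaviour is known for E. coli, so check your organism by focusing just above the lower glass at high magnification. Look for motionless central cells surrounded by swimmers. If cells keep swimming without oxygen, or stop for another reason, settling will not mark anoxia.

1. Outline any settled core in transmitted light, afresh for each frame, because it can grow or recede.
2. Display it as "anoxic, inferred", without converting its fluorescence.
3. In the surrounding motile zone, subtract background and average by distance from the edge, flagging any crowded outer band.
4. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1), with F and F₀ the sample and anoxic intensities divided by the aerated intensity. Substitute an empirical curve if your standards require it.

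Oxygen should fall to nearly zero where the deposit begins.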